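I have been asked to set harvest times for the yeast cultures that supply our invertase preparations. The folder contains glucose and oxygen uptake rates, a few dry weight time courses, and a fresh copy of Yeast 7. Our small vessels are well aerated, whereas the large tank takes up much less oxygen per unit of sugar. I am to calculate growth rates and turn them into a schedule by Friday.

My schedule depends on growth rates, and the tank sits where Yeast 7 inflates them through a loop using an unsupported mitochondrial aspartate transporter. Even with both uptakes fixed, I would risk harvesting too early. I will therefore also bound that transporter, r_1117, to (0, 0) for every vessel before maximizing growth. If the tank alone still outpaces its dry weight record, I will hold growth at its optimum, minimize total absolute flux, and examine the remaining loops. ATP maintenance can wait, since it cannot mend the network.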